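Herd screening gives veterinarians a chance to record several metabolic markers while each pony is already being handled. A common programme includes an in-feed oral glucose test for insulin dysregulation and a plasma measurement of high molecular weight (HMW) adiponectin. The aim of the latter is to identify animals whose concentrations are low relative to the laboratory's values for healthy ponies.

Take the HMW adiponectin sample just before offering the glucose, after at least three hours without hay or concentrates. Return at two hours for insulin and glucose. Using that later draw for everything saves a needle stick, but by then the meal has often lifted HMW adiponectin by up to about half, although total adiponectin looks unchanged. A pony with a low resting concentration may then pass as normal. Individuals respond too differently for a standard deduction to work, so compare only pre-meal results with resting reference values.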